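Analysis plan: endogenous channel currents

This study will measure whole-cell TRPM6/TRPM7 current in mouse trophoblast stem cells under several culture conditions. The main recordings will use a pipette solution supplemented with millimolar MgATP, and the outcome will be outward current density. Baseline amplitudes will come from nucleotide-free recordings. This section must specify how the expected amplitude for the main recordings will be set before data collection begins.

Native current in these cells is inhibited by MgATP, with an IC50 near 3.2 mM, about twice the 1.5 mM found without TRPM6. We will therefore not assume the insensitivity of heteromers overexpressed in HEK 293 cells, which could overstate our signal threefold at 5 mM.

The provisional amplitude will be the baseline multiplied by 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. This assumes complete block at saturation and gives about 0.7 at 2 mM and 0.3 at 5 mM.

A pilot will test that factor in the solution to which it applies: 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA, pH 7.2. A few cells will be interleaved at 0 and 5 mM MgATP, as calculated in WebMaxC, and read at +80 mV after 400 seconds. A ratio near 0.3 will be accepted as support for the curve. A ratio well above or below it will trigger a titration and a new fit. Group sizes will then be fixed from recordings in the final pipette solution.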